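In the standard five-target multiplex PCR for Listeria monocytogenes, some serotype 4b and 1/2a strains give the pattern normally read as 1/2b, 3b or 7, which is prs plus LMOf2365_2059 alone. Trusting those bands inflates your 1/2b count and hides these strains, including members of the hypervirulent clonal complex 2.

The PCR reads gene content correctly, but the markers no longer match the antigens. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900. The misread 1/2a strains lack lmo0737 and carry LMOf2365_2059. Repeating the PCR, repurifying cultures or running the same targets in silico therefore gives the same wrong answer.

Record the PCR profile separately from the serotype, and treat a 1/2b profile as provisional. To confirm it, sequence the genome and assign the serotype by core-genome multilocus sequence typing (MLST), clustering the isolate with references of known serotype. Ignore the software's PCR-serogroup output. Alternatively, serotype by agglutination or ELISA with both O and H antisera, since O antigens separate 4b from 1/2b and H antigens separate 1/2a from 1/2b. Both routes correct the error and agree with each other. Sequencing can be costly, while agglutination is slow and can be hard to read.

If neither is affordable, seven-locus MLST should flag the known problem clones, although its value as a separate screen isn't established. Extra lineage- or serotype-specific PCR targets may help, but these can also be gained or lost. Report anything unverified as "1/2b PCR profile, serotype unconfirmed."

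If you can't confirm every isolate, check a sample. Serotype single-colony cultures of 1/2b-profile isolates from each source alongside known 1/2a, 1/2b and 4b controls, or use core-genome MLST on existing genomes. This shows whether those isolates are misassigned, but not why. If controls fail, repeat the test. If any isolate types as 4b or 1/2a, use that result and confirm the rest. If none does, keep the PCR as a screen, but report untested isolates as unconfirmed, because samples can miss uncommon clones.

The problem appears to run throughout ST782 and occurs in 1/2a strains of ST1055, ST1492, ST1494 and ST1082. It affects clinical, surface-water and wildlife isolates in the United States. The misread 1/2a strains appear uncommon, but the share of 1/2b profiles that are wrong isn't established. Most ST1082 strains have the normal 1/2a profile, and clonal complex 2 strains showing the full 4b pattern are correctly called 4b.

Accept a 1/2b profile when the isolate is independently placed in an established 1/2b clone, such as ST5. Otherwise, confirm it before naming the serotype, starting with clinical or outbreak isolates, unfamiliar genotypes and those from water or wildlife.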